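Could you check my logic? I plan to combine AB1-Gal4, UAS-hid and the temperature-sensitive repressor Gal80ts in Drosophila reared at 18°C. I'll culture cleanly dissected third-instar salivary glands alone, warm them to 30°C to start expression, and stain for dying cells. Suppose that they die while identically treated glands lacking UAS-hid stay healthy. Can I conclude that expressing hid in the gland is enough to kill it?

Yes, though the reason takes a moment. You're attributing an effect to one tissue through a supposedly specific driver, and drivers can act in places that their descriptions omit. In whole larvae, AB1, C147, T155 and 34B leave no survivors with hid, probably because vital organs express it too. That's why people who need glandless puparia use unheated GawB-derived hsp70-Gal4, below 30°C, with moist yeast paste.

For that confusion to arise, another organ must be present while hid is switched on. Yours will have been dissected away beforehand, so its death can't explain anything in the dish. Keep AB1, culture both genotypes side by side as planned, and report the difference as killing by hid expressed within the gland.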